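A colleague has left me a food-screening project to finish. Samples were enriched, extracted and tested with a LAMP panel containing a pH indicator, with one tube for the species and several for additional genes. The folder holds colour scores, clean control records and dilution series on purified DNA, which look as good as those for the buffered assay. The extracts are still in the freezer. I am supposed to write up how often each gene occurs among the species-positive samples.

Every detection limit in this folder comes from purified DNA. I therefore know nothing yet about weak reactions in food extract, where a single primer set may make product but too little acid to turn the indicator. Simply counting coloured tubes could make that gene look rarer than it is, with every control passing.

My priority is to thaw the species-positive extracts and retest their negative genes by qPCR or buffered LAMP. Whatever I cannot retest stays marked as an unconfirmed colour negative.

I also need to validate gene by gene. I will seed replicate portions of target-free food at tenfold levels spanning 1 to 10,000 CFU and process them normally. Then I will compare colour with the reference assay and with gels of the finished tubes, opened in another room. A ladder without a colour change points to the readout, whereas a reference-only positive suggests weaker amplification.

I cannot predict the size of any gap. Genes that lag will keep their confirmation step, and those that match can drop it.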